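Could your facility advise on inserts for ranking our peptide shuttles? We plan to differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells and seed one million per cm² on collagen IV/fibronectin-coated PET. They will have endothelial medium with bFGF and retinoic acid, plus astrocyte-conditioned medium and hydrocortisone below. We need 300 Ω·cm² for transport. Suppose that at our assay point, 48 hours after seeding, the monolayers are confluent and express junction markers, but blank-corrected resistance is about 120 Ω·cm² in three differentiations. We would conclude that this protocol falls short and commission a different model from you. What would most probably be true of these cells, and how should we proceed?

Poor coverage is an unlikely explanation, since the monolayers are confluent, and blank correction removes the insert's contribution. Coated PET is a conventional support, so changing inserts is unlikely to supply the missing resistance. Three similar differentiations argue against a failed batch. Junction markers are encouraging, although their presence does not establish that the junctions have sealed.

The weaker link is the assay time. Dense seeding on collagen IV and fibronectin, retinoic acid and a reading at 48 hours closely follow human pluripotent cell protocols, in which resistance often peaks around then. Those human cells have considerable epithelial character and seal very quickly. Mouse cells taken through mesoderm differ in both species and developmental route, so there is little reason to assume that they share that schedule. Repeating the same time point three times establishes its reproducibility without showing where it lies on the curve.

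Endothelial cells can reach confluence well before their junctions mature, and responses to hydrocortisone and astrocyte factors can build over several days. Both are present here, making continued tightening plausible. An earlier peak is also possible, although less persuasive so soon after replating. Against this, cultured mouse brain endothelium often plateaus at modest resistance, so 120 Ω·cm² could be near the ceiling. A single reading cannot distinguish these cases.

On balance, these cells are more likely to be an incompletely matured barrier than one measured at its best. Confidence in a further rise is moderate, and reaching 300 Ω·cm² remains uncertain. Keep the present inserts and postpone commissioning a replacement while resistance is followed daily, at a consistent temperature, from 24 hours to at least day 7. If it holds above the threshold, confirm low leakage with a paracellular tracer and rank the shuttles within that window. If it plateaus below the threshold, a different model is justified.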